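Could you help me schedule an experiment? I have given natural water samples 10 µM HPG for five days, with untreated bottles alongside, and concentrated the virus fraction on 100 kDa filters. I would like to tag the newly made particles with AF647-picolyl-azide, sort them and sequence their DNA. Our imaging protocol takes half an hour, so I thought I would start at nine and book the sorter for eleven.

Book the evening instead, because labeling that suits imaging can leave virions buried in cytometer noise. React samples and controls for six hours, tightly capped with little headspace, in darkness at room temperature. Use argon-bubbled solutions giving 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM ascorbate and 25 mM aminoguanidine. Without oxygen the copper stays active, and slow labeling in dilute dye can raise signal and reduce background while leaving amplifiable DNA. The ideal duration is unsettled, so compare 30-minute aliquots for separation from their controls.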